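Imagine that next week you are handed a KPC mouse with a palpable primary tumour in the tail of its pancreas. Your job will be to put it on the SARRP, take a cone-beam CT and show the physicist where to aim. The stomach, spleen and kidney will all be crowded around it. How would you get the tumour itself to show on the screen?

Most of you would try a plain scan, and you would see one soft tissue running into the next. More projections won't rescue it. So you might inject contrast and look an hour later. With the agent I'm about to recommend, you would see vessels, struggle to find the tumour's edge, and perhaps give up a day too soon.

That agent is Fenestra LC. Yes, it's meant for the liver, but these spontaneous tumours accumulate it. Put it into a vein on Monday, starting with the dose the supplier suggests, and scan at the same time on Tuesday. Those 24 hours are what I most want you to remember.

Now you'll see a blotchy mass. The spleen and liver will be bright as well, so use their shapes and positions to rule them out. And resist the threshold tool, because it could throw away darker stretches of real tumour. Inject the day before, draw around the whole mass with its dark patches inside your line, and hand that outline to the physicist.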